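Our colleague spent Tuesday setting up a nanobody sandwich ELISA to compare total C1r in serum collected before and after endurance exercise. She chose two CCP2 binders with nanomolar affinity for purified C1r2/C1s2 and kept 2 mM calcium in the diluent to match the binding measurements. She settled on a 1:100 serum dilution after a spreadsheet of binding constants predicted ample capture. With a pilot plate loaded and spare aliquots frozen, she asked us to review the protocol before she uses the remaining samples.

The protocol may give nearly blank wells from sera rich in C1r. Keeping calcium favors the assembled C1 complex, in which the CCP2 epitopes are probably buried. Her affinities describe single nanobodies meeting tetramer without C1q, so they do not predict a sandwich in serum. Adding C1 dissociation to the spreadsheet would not settle the matter, and simply omitting calcium can also fail at 1:100.

She should actively chelate it, using PBS with 5 mM EDTA, 0.5% BSA and 0.05% Tween-20 for the initial 1:100 step, all later dilutions and the standards. Capture should run for two hours at 37 °C before washing and detection.

Support for this change is narrow, so her next plate should carry serum and purified C1r, each with and without chelator. Improvement unique to serum would indicate that epitopes have been exposed. Before comparing exercise time points, she should also see consistent corrected values across dilutions, no benefit from additional EDTA, agreement with matched EDTA plasma, and background readings from C1s and C1r-depleted serum.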